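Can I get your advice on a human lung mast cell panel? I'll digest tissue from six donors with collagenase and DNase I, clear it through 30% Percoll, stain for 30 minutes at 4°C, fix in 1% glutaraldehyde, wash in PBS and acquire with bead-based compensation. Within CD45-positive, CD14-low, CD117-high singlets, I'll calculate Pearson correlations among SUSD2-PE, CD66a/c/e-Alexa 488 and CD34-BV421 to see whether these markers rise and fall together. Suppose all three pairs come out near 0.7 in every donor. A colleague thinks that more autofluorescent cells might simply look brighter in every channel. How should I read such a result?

Picture one mast cell going through your protocol. It leaves the digest and Percoll packed with granules and already somewhat autofluorescent. During the cold stain its membrane traffic largely stops, and antibodies bind according to what is on its surface. So far, its fluorescence is mostly a fair account of its markers plus a native background.

Then it meets 1% glutaraldehyde. Within minutes it is dead, and the fixative is cross-linking amines throughout its cytoplasm and protein-rich granules, forming products that fluoresce strongly and broadly under violet and blue excitation. That emission reaches your Alexa 488, PE and BV421 detectors. PBS removes free fixative but leaves these bound products. A larger, more granular cell makes more of them, so it arrives at the laser brighter in all three channels. Bead compensation corrects spillover from the antibody dyes and cannot remove this variable cellular background.

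To give a correlation of 0.7 between unrelated markers, shared background would need to supply roughly 70% of the variance in each channel. Native autofluorescence might fall short of that against bright staining, but after this fixation it is quite plausible, particularly for a dim marker, as CD34 is likely to be on mature mast cells. Nearly identical coefficients for all three pairs also suggest one common factor, and every donor receives the same fixative.

Your colleague is probably right, with the glutaraldehyde as the main cause, so I would not read this as coordinated expression. Split a digest and acquire it unfixed with a viability dye, lightly fixed in methanol-free formaldehyde, and fixed as planned. For each, include cells stained only with the gating antibodies. Similar correlations and spread in the three empty channels would confirm the artefact. Trust only associations that persist in unfixed cells, above fluorescence-minus-one backgrounds and after accounting for scatter and autofluorescence.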